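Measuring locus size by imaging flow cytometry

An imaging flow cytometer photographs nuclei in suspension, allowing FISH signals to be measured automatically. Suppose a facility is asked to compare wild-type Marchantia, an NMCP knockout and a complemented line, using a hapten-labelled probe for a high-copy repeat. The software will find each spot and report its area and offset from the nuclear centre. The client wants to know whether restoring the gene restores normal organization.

Passage through an instrument invites heavy fixation to keep nuclei whole. Yet formaldehyde at a level that wild type tolerates can render the knockout's repeat undetectable. A gate requiring one bright spot then silently removes those nuclei, and collecting more events does not repair the bias.

Establish fixation on all three lines before setting any spot gate. Take 0.1% formaldehyde as the starting condition and include 0.3% and 1%, with time and temperature matched. Gate single, intact nuclei by DAPI alone, then calculate the proportion with probe signal above a no-probe control, accepting broad, weak patches. Select one concentration at which this proportion is high and similar across the lines.

Inspect nuclear size and shape before and after hybridization, and verify by microscopy that wild type retains its normal pattern. These checks are essential because the basis for 0.1% is qualitative, covers a single repeat and does not establish how nuclei survive hybridization in suspension. Judge complementation only under the common condition, and give each line's detection rate.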